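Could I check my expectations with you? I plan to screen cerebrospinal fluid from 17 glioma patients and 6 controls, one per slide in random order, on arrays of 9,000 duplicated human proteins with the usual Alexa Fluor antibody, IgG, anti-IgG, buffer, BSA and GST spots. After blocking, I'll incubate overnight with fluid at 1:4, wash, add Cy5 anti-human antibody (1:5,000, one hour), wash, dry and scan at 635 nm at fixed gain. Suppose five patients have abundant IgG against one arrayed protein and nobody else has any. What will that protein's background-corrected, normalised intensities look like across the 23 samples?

Let me follow the signal. Cerebrospinal fluid normally contains a few tens of micrograms of IgG per millilitre, so a 1:4 dilution is roughly comparable to serum at one in a thousand or two. An abundant specificity should bind well overnight at that concentration, and the Cy5 secondary will light up both copies of its target. Without that antibody, the spots will collect only a little nonspecific signal.

With one sample per slide, I do wonder whether a poorly stained slide, recognisable by its dim control spots, could distort the comparison. To hide a positive, though, it would have to lose nearly all its signal. Ordinary slide variation is perhaps twofold, whereas an abundant antibody should give roughly tens of times the negative level or more. Normalisation removes much of any slide-wide shift, the gain is fixed, and random order keeps processing differences from systematically following diagnosis. That won't change the pattern.

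So expect two clearly separated groups. The five patients will have high intensities with closely agreeing duplicates, differing among themselves with antibody concentration and affinity, and possibly reaching the scanner's ceiling. The other twelve patients and all six controls will cluster together near zero, or at whatever baseline your normalisation sets. The glioma mean will be raised while its median stays low, and the plot will show five strong values standing above eighteen at background.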